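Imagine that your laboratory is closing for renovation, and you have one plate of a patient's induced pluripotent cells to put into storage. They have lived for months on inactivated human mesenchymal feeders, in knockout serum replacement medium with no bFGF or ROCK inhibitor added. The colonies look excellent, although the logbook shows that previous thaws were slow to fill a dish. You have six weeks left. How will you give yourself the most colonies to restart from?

You have probably learned to keep the clumps intact and be generous with bFGF. On these feeders, both habits can lose you colonies.

Think of the vial as a bag of lottery tickets. Clumps give you a few tickets with better odds, while single cells give you an enormous number with poor odds. In this system the second bag tends to win, perhaps also because DMSO enters lone cells more evenly.

So disperse the colonies with Accutase at 37°C, dilute, strain, and spin for five minutes at 200 × g. Freeze one well per vial in your usual DMSO mixture. Revive them on fresh mesenchymal feeders and withhold bFGF for the entire recovery, because here it makes single cells less likely to form colonies.

This rests on little evidence, so spend two of your weeks thawing matched vials of clumps and single cells into triplicate wells. Around day 12, average the undifferentiated, alkaline phosphatase-positive colonies and divide by the share of a vial each well received. Then examine chromosomes and pluripotency markers. And remember to ask what your cells are growing on, because on mouse feeders they need that bFGF.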